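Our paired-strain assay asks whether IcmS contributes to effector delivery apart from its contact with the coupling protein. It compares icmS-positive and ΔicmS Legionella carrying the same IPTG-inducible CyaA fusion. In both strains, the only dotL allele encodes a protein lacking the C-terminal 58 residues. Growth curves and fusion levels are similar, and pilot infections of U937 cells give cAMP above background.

1. Harvest both strains as usual, when motile and post-exponential, so their physiology matches. Earlier collection is needed when ΔicmS cells carry full-length DotL, whose degradation at stationary phase depresses export generally. The 58-residue truncation used here stays stable without IcmS, so that concern does not apply.
2. Infect with equal bacterial numbers and measure cAMP after one hour, keeping dose and exposure comparable.
3. Subtract the secretion-deficient background and divide the ΔicmS value by its partner's. A ratio reproducibly below one suggests an additional role for IcmS.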